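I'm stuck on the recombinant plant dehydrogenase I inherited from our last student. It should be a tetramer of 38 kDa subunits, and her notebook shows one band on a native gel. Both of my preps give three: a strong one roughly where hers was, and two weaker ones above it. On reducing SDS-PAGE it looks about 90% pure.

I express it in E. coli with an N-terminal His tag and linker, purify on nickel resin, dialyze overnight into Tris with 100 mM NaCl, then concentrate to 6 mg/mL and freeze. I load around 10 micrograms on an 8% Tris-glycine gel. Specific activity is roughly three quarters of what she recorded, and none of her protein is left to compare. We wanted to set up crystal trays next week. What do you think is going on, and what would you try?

My best bet is that your tetramers are sticking together as octamers and larger species, through disulfides (you list no reductant) or through concentration and freezing. Leached nickel bridging the His tags is another possibility.

Run one native gel comparing untreated protein with samples given 10 mM DTT or 5 mM EDTA for 30 minutes. Include unconcentrated, unfrozen material if available. Collapse with DTT indicates disulfides, collapse with EDTA implicates nickel, and a clean unfrozen lane points to handling.

For trays, make a fresh prep, add EDTA after elution, and run a Superdex 200 in Tris, 150 mM NaCl and 0.5 mM TCEP. Pool the tetramer, check activity, and use it unfrozen. Next week is still realistic. If the bands return after concentrating, try adding 1 mM cofactor or removing the tag.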